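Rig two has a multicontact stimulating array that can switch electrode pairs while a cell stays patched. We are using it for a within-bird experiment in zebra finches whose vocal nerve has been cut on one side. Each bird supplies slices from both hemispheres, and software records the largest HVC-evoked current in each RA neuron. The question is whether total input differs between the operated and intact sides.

Most people would lay each hemisphere flat, slice parasagittally, and trust the array to find every input. However, no contact can drive a cell through a severed axon, and two nuclei at matching distances from the midline can be joined by fibers that leave that plane.

1. Fix a platform inclined at roughly 26° to the vibratome stage. An oblique section can retain more of the tract.
2. Attach each hemisphere by its cut face, dorsal side toward the bottom, and section at 300 µm. Match left and right carefully, since a mounting difference could pass for an effect of surgery.
3. Pick the slice with the most incoming fibers and over 600 µm of RA across, to favor connected cells.
4. Set the array about 1 mm dorsal to RA and find the most effective pair. Confirm saturation by tripling the intensity, remembering that a plateau cannot reveal missing axons.
5. Rehearse first in unoperated birds, with one side flat, because the recommended tilt is anecdotal. Keep it if maximal currents rise while single-fiber currents stay comparable. Otherwise, verify the slope's direction and adjust the angle.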